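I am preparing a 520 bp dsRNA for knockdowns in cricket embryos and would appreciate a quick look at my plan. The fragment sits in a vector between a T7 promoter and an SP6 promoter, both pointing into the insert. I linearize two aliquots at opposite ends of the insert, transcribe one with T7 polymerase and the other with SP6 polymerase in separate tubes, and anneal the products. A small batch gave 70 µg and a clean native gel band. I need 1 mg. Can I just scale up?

Yields of dsRNA fall when polymerases transcribe the same DNA from opposite ends at once, probably because they obstruct each other. That is when outward-facing promoters with separate target copies repay the cloning. In your protocol, each tube contains one polymerase that recognizes only its own promoter, so transcription runs in one direction and there is no opposing traffic. Keep your vector and scale up about fifteenfold, with some margin for losses. Anneal equimolar amounts of the strands as usual, remove template and unpaired RNA, and check the purified duplex by absorbance and native gel.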